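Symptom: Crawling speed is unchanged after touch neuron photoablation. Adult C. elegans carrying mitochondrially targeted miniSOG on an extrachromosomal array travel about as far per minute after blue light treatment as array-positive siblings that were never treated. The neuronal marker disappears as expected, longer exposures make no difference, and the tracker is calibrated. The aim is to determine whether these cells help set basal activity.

Compare untreated array-positive worms with untreated array-negative siblings, tracking hermaphrodites left undisturbed on food. Off food or in males, the slowing is easily missed. The construct can reduce crawling in darkness, so both of your original groups may be defective, which extra light cannot fix. Not every laboratory sees this, so measure it for your array.

If carriers are slower, do not call the neurons dispensable. Repeat with an independent or lower-expression array. If speeds match, light alone does nothing, and a mec-4 mutant is detectably slow, trust the original comparison.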